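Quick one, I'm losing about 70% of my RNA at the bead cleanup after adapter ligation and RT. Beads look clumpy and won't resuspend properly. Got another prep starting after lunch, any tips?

The likeliest cause is overdried beads if they clump at elution. If they clump as soon as you add them, it's more likely long RNA and reaction components, such as protein and PEG, matting them together. Either way, your material is probably still on the beads, so a longer elution is the main fix.

1. Bring the RNAClean XP beads to room temperature over lunch, and vortex them thoroughly just before use.
2. Use your protocol's ratio, usually 1.8 volumes, or 72 µl for a 40 µl reaction. If clumping started at binding, first dilute the reaction twofold with nuclease-free water and double the beads.
3. Bind for 5 to 10 minutes with gentle rotation. Let the solution clear fully on the magnet, and save the supernatant.
4. Wash with freshly made 70% ethanol without disturbing the pellet, since weak ethanol strips material off.
5. Spin briefly, return to the magnet and remove the last drops with a P10. Add water within about 30 seconds, while the pellet is still glossy.
6. Flick to resuspend and elute for 10 minutes at 37 °C, flicking occasionally. Warming is fine here because the motor adapter isn't on yet.

Measure 1 µl by Qubit, but bear in mind that the product is now an RNA:cDNA hybrid, so neither the RNA nor the dsDNA assay compares directly with your input. Some of that 70% may be apparent loss.

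If recovery is still low, elute the beads again for 15 minutes. Material in that second eluate confirms poor elution. If there is none, rebind the saved supernatant with beads from another bottle, especially if yours has ever been frozen.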